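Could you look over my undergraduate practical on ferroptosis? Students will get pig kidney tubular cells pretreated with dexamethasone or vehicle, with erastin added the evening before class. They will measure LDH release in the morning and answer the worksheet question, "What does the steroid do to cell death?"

Add a second harvest. Human proximal tubular cells, in one line at any rate, show more erastin-induced death with dexamethasone than with vehicle at 16 h, yet less at 24 h. A morning reading there would miss the protection entirely. Whether pig cells do this is something your class can find out. Prepare sister plates, each carrying both pretreatments. Collect one when death starts and the other when it is widespread in vehicle wells, and express LDH as a percentage of the lysed total. Change the worksheet to ask, "Which group shows more death at each time?"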